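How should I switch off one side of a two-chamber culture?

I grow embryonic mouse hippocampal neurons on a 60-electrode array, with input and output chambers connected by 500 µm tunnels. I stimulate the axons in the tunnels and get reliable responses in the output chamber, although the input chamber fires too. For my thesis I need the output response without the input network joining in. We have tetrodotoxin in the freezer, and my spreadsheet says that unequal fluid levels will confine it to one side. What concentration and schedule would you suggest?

I would use CPP plus CNQX, starting at 50 µM each, in place of tetrodotoxin (TTX).

Your input chamber fires because spikes run backward from the electrode and recruit other cells through excitatory synapses. Blocking NMDA and AMPA/kainate receptors prevents that recruitment and leaves the tunnel axons working. With 1 µM TTX, you could lose something like nine in ten output responses, probably because it reaches the stretch you stimulate. Your spreadsheet may not describe tunnels full of axons, and spontaneous output activity can look perfectly healthy while this happens.

1. Before adding anything, record spontaneous firing and a stimulus train. A reasonable choice is 200 biphasic pulses at ±800 mV and 260 µs per phase, one every 3 seconds.
2. Put both antagonists in the input chamber only.
3. Have the output medium stand about 2 mm higher. Each millimeter provides roughly 10 Pa, so go by height and ignore volume.
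4. Throw out the first 20 minutes after handling, and do a sham medium exchange as your control.
5. Deliver the same train and count each electrode's spikes from 10 to 300 ms after every pulse, on both sides. You want input responses gone and output responses near their original size. If the output weakens, look for antagonist leaking across.
6. Look for leftover input spikes, since intrinsic firing and direct antidromic activation survive these drugs. Activity driven by other transmitters may survive too.

The output peak may come somewhat sooner, and large spontaneous bursts may become a little weaker and more frequent. Separate large from small bursts or you could miss that. Also, your counts include recurrent output activity. To call anything monosynaptic, you need early, time-locked spikes that disappear when you block receptors on the output side.

This advice rests on limited evidence, without direct measurement of leakage, so let step 5 tell you whether it holds for your tunnels.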